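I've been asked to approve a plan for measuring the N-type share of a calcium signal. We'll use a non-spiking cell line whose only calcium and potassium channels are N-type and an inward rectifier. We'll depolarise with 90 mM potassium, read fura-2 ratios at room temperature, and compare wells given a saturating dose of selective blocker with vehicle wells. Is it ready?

Uneven dye loading would be most people's objection, but the ratio largely cancels that.

What makes me pause is inferring a contribution from what a blocker removes. If the target is coupled to another process feeding the signal, I measure both. In mouse layer-5 dendrites, N-type block can deprive BK potassium channels of activation, widen the spike and raise calcium through other channels, while T-type blockers can shrink the spike. Findings vary among labs, so in neurons I'd check the local waveform and retest with BK blocked.

That chain needs a voltage that the drug can reshape and other channels to respond. These cells have no spike, no BK and no second calcium channel, and the bath potassium sets their voltage. I'll approve the plan as written and take 1 − blocker/vehicle, using baseline-subtracted responses, as the approximate N-type share.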